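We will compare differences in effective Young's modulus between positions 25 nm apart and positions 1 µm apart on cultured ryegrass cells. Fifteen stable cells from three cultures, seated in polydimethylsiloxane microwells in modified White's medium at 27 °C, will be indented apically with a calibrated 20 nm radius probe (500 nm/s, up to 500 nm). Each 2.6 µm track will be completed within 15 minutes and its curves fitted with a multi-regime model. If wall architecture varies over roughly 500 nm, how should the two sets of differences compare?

Your near and far pairs share a cell, probe and fitting model, so an error in spring constant or tip radius scales both sets alike. Random error in recording and fitting each curve doesn't cancel on subtraction, and it would give you nonzero differences even on a uniform wall. However, it contributes the same variance at 25 nm as at 1 µm. It could hide the contrast if it were much larger than the real variation, but it cannot make distant pairs systematically more different.

Distant pairs also differ more in surface slope and, if you scan sequentially, in measurement time. Near the apex of a cell tens of micrometres across, a 1 µm step changes the overall slope by only a few degrees, which should alter the fitted modulus by roughly a percent or less. That step takes at most about six minutes at a steady pace. Turgor or instrument drift would have to rival the structural variation within that time, which is unlikely for stable, seated cells in constant medium and temperature.

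The other asymmetry is that indentations 25 nm apart sample overlapping material, since even a 20 nm tip deforms a patch wider than itself. This smooths the profile and contributes to the similarity of neighbours. To erase the contrast, though, the averaging would have to extend beyond your 500 nm features. The contact should be roughly tens to a hundred nanometres in radius, with much of the deeper travel going into wall deflection, which your multi-regime fit is meant to separate.

You should therefore see clearly smaller absolute modulus differences at 25 nm and a broader distribution, with larger typical magnitudes, at 1 µm. Neighbouring points share nearly the same architecture and should sit close to the measurement noise, while points 1 µm apart sample largely independent regions. Compare absolute or squared differences, because signed ones will average near zero in both sets.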